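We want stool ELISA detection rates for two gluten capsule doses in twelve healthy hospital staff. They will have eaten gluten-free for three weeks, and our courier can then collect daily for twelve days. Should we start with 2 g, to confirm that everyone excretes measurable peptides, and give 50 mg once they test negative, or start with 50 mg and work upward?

The orders differ in which dose's tail could run under the other's measurements. A long, broken tail is troublesome because its gaps look like clearance, and its later fragments look like a new response. Starting high puts your weak dose in that position and would exaggerate its detection rate.

After 2 g, stools can be negative for days and then positive again a week or more from dosing, possibly because some gluten is held back in the gut. Those readings are about as high as a new 50 mg produces, so you couldn't assign them to either capsule.

Work upward. On present, limited evidence, 50 mg stops appearing by about three days. Give it on day zero, give 2 g on day four, and use the remaining eight days to follow it, testing two aliquots of every homogenised stool.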